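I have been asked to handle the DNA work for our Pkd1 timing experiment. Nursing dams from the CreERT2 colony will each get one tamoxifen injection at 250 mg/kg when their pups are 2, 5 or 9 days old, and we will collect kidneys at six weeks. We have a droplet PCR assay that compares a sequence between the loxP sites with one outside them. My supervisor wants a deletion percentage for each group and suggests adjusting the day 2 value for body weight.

The day 9 group gets its tamoxifen through milk after the first week. Measured kidney deletion can fall much faster than growth predicts, from roughly a quarter of alleles around day 2 to a percent or so by then. Weight scaling could put me out tenfold, so I will pilot Pkd1 itself at all three ages, using Cre-positive flox/+ pups from several litters.

Can our assay see 1%? Deletion is 200 × (1 − R/R0) percent, where R is the inside/outside ratio and R0 its wild-type value. A 1% deletion moves that ratio by 0.005, which would vanish in noise of 0.02. Excised DNA may also linger as circles and be counted as intact.

I therefore need a calibrated recombined-junction assay at every age. At 1%, 100 ng contains about 170 deleted copies, and I will merge wells until I have at least 100 positives. Day 2 and uninduced DNA go on each plate.

The late estimate rests on thin evidence, so our pilot must settle it before we compare cysts.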